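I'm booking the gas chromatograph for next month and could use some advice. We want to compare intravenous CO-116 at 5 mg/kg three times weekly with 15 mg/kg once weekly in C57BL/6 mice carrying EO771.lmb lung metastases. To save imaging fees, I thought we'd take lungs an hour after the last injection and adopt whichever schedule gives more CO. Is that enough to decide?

No, keep the imaging. CO-116 can restrain these metastases without measurably lifting lung CO at one hour, so you could end up ranking noise or rejecting a schedule that works.

Your weekly totals already match. Run both schedules together for two to four weeks, each beside its own CO-depleted control, with about six mice per group and regular weighing. Once-weekly dosing also works in immunodeficient mice with pancreatic metastases. Tumors there can grow faster than on split dosing, but differences between cohorts could explain that, which is why yours should run concurrently.

Agree beforehand on what counts as a meaningful effect. Image weekly, then fit ln(signal) = a + b×day + c×treatment + d×day×treatment for each schedule, using generalized estimating equations clustered by mouse. Require the 95% confidence interval for d to fall below zero, and verify the response histologically.

Selecting by response hasn't been proven superior to other methods, but it's your best bet here. Adopt a tolerated schedule that passes that test, even if its lung CO matches the control's.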